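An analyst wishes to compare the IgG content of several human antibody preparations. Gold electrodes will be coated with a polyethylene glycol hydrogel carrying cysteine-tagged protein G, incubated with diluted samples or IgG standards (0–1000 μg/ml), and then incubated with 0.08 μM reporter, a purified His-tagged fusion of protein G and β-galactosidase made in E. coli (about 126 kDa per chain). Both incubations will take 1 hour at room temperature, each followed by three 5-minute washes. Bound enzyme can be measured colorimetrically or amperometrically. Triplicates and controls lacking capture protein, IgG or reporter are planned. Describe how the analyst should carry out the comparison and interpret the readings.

Let's draw the stack: tethered protein G, then IgG, then protein G carrying the enzyme. We might worry that capture uses up the site the reporter needs. However, Fc has two equivalent sites, one on each heavy chain, and protein G also binds Fab more weakly. Nearly all those sites would have to be blocked to defeat the assay, which is unlikely on a flexible hydrogel. Protein G binds all four human subclasses, so ordinary preparations should be reasonably comparable.

Next we consider size. Active β-galactosidase is a tetramer, making our reporter about 500 kDa, so it may reach mainly the outer gel and wash out slowly. Limited access lowers the signal for standards and samples alike. Trapping would matter if the no-IgG background approached the sample signal, but PEG resists adsorption, and our controls measure this directly.

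Finally, the surface may saturate well below 1000 μg/ml, making different preparations look equal. Dilution solves that, and washing before adding reporter prevents excess free IgG from mopping it up.

So we can run the assay as planned, with human IgG standards and several dilutions of each preparation in the same buffer. After the last wash, we either add ONPG and follow absorbance at 420 nm, or add p-aminophenyl galactoside and measure oxidation of the released p-aminophenol at roughly +0.2 to +0.3 V against Ag/AgCl, keeping timing and temperature fixed. All three omission controls should read low. We subtract the no-IgG signal, fit a saturating standard curve, interpolate only on its rising portion and multiply by the dilution factor. Faster colour development or greater current means more IgG, and agreement between corrected dilutions supports the estimate. We compare those concentrations, diluting and repeating any sample on the plateau.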